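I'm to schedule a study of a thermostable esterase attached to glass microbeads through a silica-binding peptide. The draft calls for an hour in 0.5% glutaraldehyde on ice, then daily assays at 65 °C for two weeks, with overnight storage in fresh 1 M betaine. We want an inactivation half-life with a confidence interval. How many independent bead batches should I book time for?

Before counting batches, I notice that the fit assumes a fixed amount of material on a surface whose liquid keeps being replaced. Weakly held material leaves under such handling, and every replicate shares the loss. Macrophages lining the embryonic brain's cavities are a case in point: they drift off while sections are prepared, so counting more sections only repeats the undercount.

My esterase could go the same way, discarded each morning with the betaine. The half-life would come out too short, perhaps with a reassuringly narrow interval. On glass that's a suspicion, but on zeolite a short, cold crosslinking step can need about 10% glutaraldehyde, and 0.5% leaves around half as much bound activity after betaine elution. Using too little is the likelier mistake.

The first booking is therefore a pilot with 0%, 0.5%, 3% and 10%. I'll challenge each with three five-minute rounds of 1 M betaine, pH 6, and assay starting material, eluates and beads. I'll take the lowest concentration that stops elution and preserves activity, confirm it through an overnight soak, and only then estimate batch variation to set the number of replicates.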